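When is it safe to subtract a label's effect as a constant?

It isn't safe in yeast arginine synthesis. Cells cope with a tag on either of two enzymes, but can stop growing on minimal medium with both, possibly because an assembly gives way. Which pair of tags fails even depends on the strain's other mutations.

Nor is it safe in peptide fibers, where two building blocks look more or less mixed according to which bears which dye. Each probably responds differently to being labelled. In both systems, the label's influence depends on what it is combined with.

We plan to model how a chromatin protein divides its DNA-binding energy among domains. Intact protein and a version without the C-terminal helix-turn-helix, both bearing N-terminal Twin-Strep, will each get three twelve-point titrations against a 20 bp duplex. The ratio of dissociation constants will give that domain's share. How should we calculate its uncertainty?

Taking this ratio assumes that a shared modification divides out. But the two proteins are different carriers, like the peptides, and the shorter bears two changes, like the failing yeast. A tag tolerated by intact protein can impair the truncation, probably by screening another DNA contact. The domain's share is then inflated, perhaps until it seems essential, however tight the error bars. Measure this bias along with the scatter.

1. Repeat both titrations with untagged proteins, or with the tags relocated.
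2. Include 40 and 60 bp duplexes, as length can also reverse the comparison.
3. Calculate R = KD(truncated)/KD(intact) for each condition. Tagged R divided by untagged R should equal one within error if the tag cancels.
4. Give the model a separate R and replicate error for each length, preferring untagged values.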